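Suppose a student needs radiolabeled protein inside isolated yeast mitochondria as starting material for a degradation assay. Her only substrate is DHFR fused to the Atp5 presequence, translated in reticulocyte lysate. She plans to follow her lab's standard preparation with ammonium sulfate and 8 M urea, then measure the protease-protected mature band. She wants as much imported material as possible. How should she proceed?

1. What is the usual approach, and what is its flaw?

Precursors are precipitated and denatured to aid import. This lowers import of lysate-made Oxa1 and Su9 DHFR fusions and distorts comparisons between presequences.

2. Does that flaw affect her?

It does not. She wants only yield, and the treatment raises import with the weak Atp5 presequence.

3. What should she do?

She should run an equal untreated input alongside to confirm the gain in protected mature protein, and go ahead with her standard urea preparation.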